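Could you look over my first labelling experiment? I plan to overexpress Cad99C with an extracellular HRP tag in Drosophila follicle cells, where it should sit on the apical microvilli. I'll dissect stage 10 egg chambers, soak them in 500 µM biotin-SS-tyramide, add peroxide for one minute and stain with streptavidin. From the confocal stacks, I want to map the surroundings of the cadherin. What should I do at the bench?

What catches my eye is an apical bait paired with 500 µM substrate. In follicle cells, a minute at that dose labels mainly the basement membrane, micrometres away, with much weaker signal at the bait. Your map would probably show the wrong side of the cell, even with blank controls.

Incubate the dissected chambers in 10 µM biotin-SS-tyramide for 30 minutes, react with 1 mM hydrogen peroxide for one minute, and quench. Go all the way down, as 50 µM is still too much for an apical bait. If you prefer to keep 500 µM, quench at 15 seconds.

The distant signal might come from travelling radicals or from a little stray HRP beside the matrix. That is unsettled, but a milder reaction helps in both cases.

Co-stain Cad99C and biotin, include no-enzyme and no-substrate samples, and collect unsaturated stacks through the whole epithelium. Titrate afresh if you switch bait or preparation. Build your map from a condition that puts most of the biotin on the microvilli.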